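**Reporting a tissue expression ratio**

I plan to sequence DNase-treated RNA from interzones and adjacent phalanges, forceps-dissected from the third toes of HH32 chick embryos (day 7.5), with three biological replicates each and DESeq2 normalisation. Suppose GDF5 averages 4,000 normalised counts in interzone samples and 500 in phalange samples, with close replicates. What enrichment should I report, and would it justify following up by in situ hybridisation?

The normalised means give 4,000/500 = 8, or a log2 fold change of 3. With counts this high and close replicates, that estimate should be well supported, and its direction fits GDF5's role as an interzone marker.

Forceps cuts are imperfect, so could hypertrophic chondrocytes carried into the interzone samples distort the ratio? At HH32 the toe phalanges are immature, and hypertrophy begins in the middle of each element, away from the joint, so few such cells could be included. Any cartilage that did come along would be low in GDF5 and would dilute the signal. Even if it supplied 10% of the RNA, the pure interzone ratio would be roughly 8.8, which leads to the same conclusion.

Report **about eightfold enrichment of GDF5 in dissected interzones relative to adjacent phalanges**, with DESeq2's fitted log2 fold change, standard error and adjusted p-value. This justifies in situ hybridisation, which should show bands of expression across the forming joints.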